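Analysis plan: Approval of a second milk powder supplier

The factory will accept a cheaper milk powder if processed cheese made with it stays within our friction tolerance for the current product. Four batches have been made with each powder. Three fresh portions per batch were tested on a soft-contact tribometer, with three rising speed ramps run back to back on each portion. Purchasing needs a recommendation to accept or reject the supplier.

Acceptance will rest on ramp one from each portion. At every speed, we will average these ramps within batches, then compare suppliers using the mean and standard deviation across batches.

Ramps two and three will each be averaged separately and reported as evidence on shear stability. Rubbing may merge fat droplets into a lasting, slippery film, to an extent that depends on composition. Pooled or settled curves could therefore pass a cheese that really differs. Because no general size is known for this effect, we will report each portion's fractional loss of peak friction between ramps one and three.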